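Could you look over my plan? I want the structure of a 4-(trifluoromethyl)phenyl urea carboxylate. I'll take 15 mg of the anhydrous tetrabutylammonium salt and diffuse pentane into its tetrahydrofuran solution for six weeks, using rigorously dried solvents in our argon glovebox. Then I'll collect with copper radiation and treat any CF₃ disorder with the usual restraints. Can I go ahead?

Six weeks in solution made me pause, since a slow reaction can leave you with crystals of something you never put in. For that to happen, however, all the reactants have to be in the vial.

The known trouble with salts like yours is hydrolysis. During weeks in aqueous ethanol, the aryl CF₃ can become a carboxylic acid, and a disorder model can hide the change. Crystals grown that way need a check for planar carboxyl density and a mass spectrum of the mother liquor.

Hydrolysis consumes water, and your salt, solvents and atmosphere supply none, so the wait gives it no opportunity. Go ahead as planned. Start from the synthetic formula, and if the fluorines are smeared, refine two restrained orientations with occupancies summing to one.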